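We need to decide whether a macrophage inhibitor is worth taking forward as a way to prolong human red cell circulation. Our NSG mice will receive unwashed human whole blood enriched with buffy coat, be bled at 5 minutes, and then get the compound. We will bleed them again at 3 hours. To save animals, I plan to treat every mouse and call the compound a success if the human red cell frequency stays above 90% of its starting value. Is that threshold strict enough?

Your reference bleed comes 5 minutes after an unwashed, leukocyte-rich product, just when many of the human cells are temporarily out of circulation. They appear to come back over the next 2–4 hours, so even untreated mice are likely to read above 100% at your endpoint. An inactive compound could easily pass. Raising the threshold will not fix this, because the rebound varies considerably in size.

I would rebuild the experiment as follows.

1. Switch to leukoreduced packed red cells. This is the most important change, since they decline without rebound and let you see whether the compound slows clearance.
2. Include a vehicle group. Match body weights and give every mouse about one billion cells in 200 µl, because smaller doses clear disproportionately fast.
3. Spike each dose with about 20 µl of washed mouse red cells whose fluorescence you have verified. Measure the human-to-tracer ratio in that mixture.
4. Bleed at one fixed time, preferably 2–3 minutes, and then give compound or vehicle. Sample again at 30 minutes and at 1, 2, 4, 8 and 24 hours. Expect few human cells in the controls by the last bleed.
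5. Calculate recovery as (human/tracer in blood) ÷ (human/tracer injected). Show raw and normalized frequencies with it, and verify that the tracer is stable in both groups.
6. Advance the compound only if recovery falls more slowly than with vehicle. Make sure that any fitted half-lives agree with the observed halving times.

If you must use whole blood, first sample a few untreated mice densely from 1 minute to find the trough. That also tests a pattern for which the evidence is still thin. Expect the vehicle curve to rise straight from a 5-minute baseline, and remember that a treatment difference could then reflect altered return of cells as well as altered destruction.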